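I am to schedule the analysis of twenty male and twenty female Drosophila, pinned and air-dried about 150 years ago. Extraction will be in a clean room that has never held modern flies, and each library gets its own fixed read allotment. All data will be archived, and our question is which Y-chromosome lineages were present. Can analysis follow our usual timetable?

Modern fly DNA is the obvious fear, but the clean room answers that. What catches my eye is that bodies of unequal size were left to dry. Larger ones possibly rot for longer, so preservation can count for more than mass. The females could therefore supply most of the weak libraries, while 1 mg males give good genomes. Reports are mixed, and for an autosomal study I would check with a shallow run before promising dates.

But females carry no Y. Even if all twenty gave weak libraries, I would lose no sequence bearing on our question, and the males would keep their allotted reads. There is no reason to wait for female top-ups. I will book the analysis as usual, straight after routine quality control.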